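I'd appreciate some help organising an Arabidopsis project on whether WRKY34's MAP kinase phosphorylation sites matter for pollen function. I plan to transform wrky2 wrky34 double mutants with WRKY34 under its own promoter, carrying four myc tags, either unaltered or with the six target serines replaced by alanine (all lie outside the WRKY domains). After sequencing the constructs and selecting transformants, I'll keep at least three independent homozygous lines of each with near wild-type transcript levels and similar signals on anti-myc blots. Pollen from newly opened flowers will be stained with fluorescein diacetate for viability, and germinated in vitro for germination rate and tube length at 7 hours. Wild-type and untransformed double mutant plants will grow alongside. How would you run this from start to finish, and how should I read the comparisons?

Follow the pollen grain through your experiment. It needs WRKY34 while developing inside the bud, so your assays record the consequences of earlier activity. Compare protein in matched, staged buds, since mature grains may contain little.

Could six alanines simply spoil the protein? They would have to substantially impair folding or DNA binding, which is unlikely when both WRKY domains are untouched and the protein accumulates normally. If rescue fails, a W-box binding comparison would strengthen the interpretation, but the design doesn't depend on it.

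Once shed, the grain responds quickly to humidity and temperature, and poor handling could resemble a genetic defect. That should affect all genotypes if you collect together and interleave samples, and wild type will reveal a bad day.

I would go ahead as planned. Sequence, dip the double mutant generously in case seed set is low, select T1 plants, identify single-locus lines and confirm homozygosity in T3. Rescued pollen may transmit the transgene preferentially, so don't insist on 3:1 segregation. Match expression, grow everything together, and sample fresh flowers each morning. Read fluorescein diacetate promptly, germinate separate samples in a humid chamber at about 22°C, and photograph at 7 hours, measuring tubes only from germinated grains.

First confirm the double mutant's defect and its rescue by unaltered tagged WRKY34, which should approach a wrky2 single mutant. If alanine lines stay near the double mutant, the sites are needed, most likely for phosphorylation. Intermediate rescue means they contribute, and equal rescue means they are dispensable in these assays.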